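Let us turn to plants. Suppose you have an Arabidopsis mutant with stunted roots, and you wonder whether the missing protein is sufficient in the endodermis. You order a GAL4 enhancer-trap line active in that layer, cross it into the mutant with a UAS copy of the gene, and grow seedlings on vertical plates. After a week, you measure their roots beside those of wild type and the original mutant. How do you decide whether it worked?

You need another row of seedlings: mutants with the same enhancer trap, at the same copy number, without the rescue construct. That trap landed somewhere, possibly in a gene roots need. Even if the line looks healthy, it could stunt your mutant further, and a good rescue might then only bring you back to the original mutant's length. A trap that eased the defect would fool you the other way.

So subtract the mean length of the trap-only mutants from that of your rescue seedlings, and put a confidence interval on the difference. That is your estimate of rescue.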